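A porous culture insert is meant to show whether cells can pass lipid to one another without touching. Yet it can miss transfer that unfiltered donor medium reveals, possibly because large lipid carriers cannot cross its pores. As with any treatment delivered across an obstacle, a negative result may reflect failed delivery.

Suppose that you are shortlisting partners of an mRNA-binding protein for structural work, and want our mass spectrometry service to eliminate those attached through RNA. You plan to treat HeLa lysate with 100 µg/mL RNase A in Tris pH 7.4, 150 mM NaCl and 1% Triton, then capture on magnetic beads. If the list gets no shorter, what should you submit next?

Your screen assumes that the treatment arrives, and anything obstructing it will produce the same unchanged list. RNase is the cargo here, and the ribonucleoprotein particle's own packing is the probable obstacle. You could spend months trying to crystallise proteins that never touch.

An insert can be left out, but this barrier belongs to your sample and has to be loosened. Some particles keep their RNA-bridged partners despite 100 µg/mL RNase A at 150 mM NaCl, and become sensitive in higher salt. Please send six samples per replicate, incubated with and without RNase at 150, 450 and 600 mM NaCl, then captured and washed identically. We will normalise each partner to bait and judge it at the highest concentration where its undigested control retains it.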